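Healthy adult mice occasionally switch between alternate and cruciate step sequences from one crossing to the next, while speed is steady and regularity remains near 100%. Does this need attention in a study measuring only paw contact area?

No, this needs no attention. Alternate and cruciate sequences are both normal in healthy mice, and an animal can use either from one crossing to the next. Both count as regular stepping, which is why your index stays near 100%. Keep those runs and pool them as usual, since selecting one pattern would only discard good data.

Contact area depends much more on speed, body weight and print detection. Keep the camera position, gain and intensity threshold fixed, clean and dry the glass between animals, and weigh the mice on test days. Average at least three uninterrupted crossings per mouse at comparable speeds, with forepaws and hindpaws analysed separately, and carry on as planned.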